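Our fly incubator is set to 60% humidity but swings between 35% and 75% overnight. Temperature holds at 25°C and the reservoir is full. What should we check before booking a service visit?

Check first whether the swings follow the cooling cycle, because a cold coil strips moisture from the air and the humidifier then overshoots. Put an independent logger on the middle shelf and another in the room for a night or two. A regular sawtooth suggests compressor cycling, while one or two large excursions suggest a defrost cycle, the lights switching or the building ventilation going into night mode. If the logger stays steady while the display swings, suspect the incubator's sensor.

Next, make sure water actually reaches the humidifier, since a full reservoir can hide a stuck float, airlock or kinked tube. Descale the heater or mist disc and replace any crusted wick as the manual directs. Raising the setpoint should produce a clear rise within about half an hour.

Then check that the fan runs, trays aren't blocking the vents or sensor, the drain is clear and access ports are plugged. The door gasket should grip a strip of paper all the way round. Look through the program for an unintended night humidity setting, too.

Book the visit if the sensor is consistently off by more than about ten percentage points, the humidifier doesn't respond or the swings persist, and send the engineer your logs. Meanwhile, stocks should be fine, but keep sensitive experiments in a loosely lidded box with damp towels.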